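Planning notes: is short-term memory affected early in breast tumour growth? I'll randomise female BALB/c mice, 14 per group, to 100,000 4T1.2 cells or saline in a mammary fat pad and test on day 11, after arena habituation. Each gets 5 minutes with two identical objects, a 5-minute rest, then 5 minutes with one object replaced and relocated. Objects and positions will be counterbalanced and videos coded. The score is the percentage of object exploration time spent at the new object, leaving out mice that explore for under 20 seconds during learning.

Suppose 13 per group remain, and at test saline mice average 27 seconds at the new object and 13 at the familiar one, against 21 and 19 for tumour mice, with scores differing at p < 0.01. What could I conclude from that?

The saline mice spend about 68% of their exploration time at the new object and the tumour mice about 53%, against a chance level of 50%. If I called that a memory deficit and was wrong, despite randomisation and counterbalancing, what would have misled me?

My first suspect is sickness. Saline injection doesn't reproduce tumour inflammation, and a lethargic mouse might barely engage with either object, giving a score near chance. For that to explain a 15-point gap, I'd expect clearly reduced exploration. Yet both groups total 40 seconds at test, with the tumour mice simply dividing their time differently. Only one mouse per group was lost, so selective exclusion can't account for much either. I'd compare exploration during learning, since passing the 20-second threshold doesn't guarantee equal exposure, but equal engagement five minutes later makes a large shortfall unlikely.

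Next I wonder whether the tumour mice remember perfectly well but dislike novelty, which this score can't directly distinguish from forgetting. However, they spend 21 seconds at the new object, and nearly all of them explored enough during learning, when both objects were unfamiliar. A mild shift in novelty preference remains possible, but nothing here points to it. Their extra time at the familiar object is just what I'd expect if they recognised it less well.

I would conclude that, by day 11, mice bearing 4T1.2 tumours have impaired short-term recognition over a five-minute delay, and that reduced activity is an unlikely explanation. I'd report total exploration alongside the scores and test each group against 50% before saying that the tumour mice show no detectable preference. Because the object was both replaced and moved, I'd describe this as a deficit in combined object and place recognition, without assigning it to identity or spatial memory alone.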